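In cultured fibroblasts, the photocleavable inserts PhoCl and PhoCl2c fail to collapse cells when placed in a load-bearing adhesion protein, even after minutes of intense 405 nm light. An essential linkage can therefore look dispensable. The noncovalent AsLOV2-Zdk2 pair collapses many cells within tens of seconds under 458 nm pulses hundreds of times weaker. Use this pair, with the V416L variant.

This is not a like-for-like comparison, because wavelength, exposure and construct design also differ. Why PhoCl fails is unknown, and too little cleavage could explain it as well as slow release.

In the dark, the purified wild-type pair lasts roughly three minutes at 11 pN, one minute at 16 pN and under a second near 20 pN. V416L supports adhesion but ruptures at slightly lower force and lasts about a third as long near 20 pN. Under illumination, it collapses more cells than wild type, while I427T gives no collapse. Slower rebinding between pulses is the likely reason for V416L's advantage, though its earlier failure under load may contribute.

The pair works in talin-1, split after residue 447, and in keratinocyte desmoplakin II, but does not sever permanently. The PhoCl warning comes from that talin site, and PhoCl remains useful for other photocleavage tasks. Position and load matter: illuminating talin split after residue 1973 mainly disturbs large peripheral adhesions, and illuminated desmoplakin junctions break only when pulled. In other proteins, check that V416L holds in the dark and releases in light before relying on it.

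1. Split the protein at a site that tolerates insertions. Make two chains: N-terminal fragment–mCherry–AsLOV2(V416L), and Zdk2–YPet–C-terminal fragment. For recovery experiments, start with wild type, which lets partly illuminated cells recover in about half an hour.

2. Coexpress both chains in null cells. Confirm that together they restore function in the dark and that neither does alone.

3. Image at 514 and 561 nm. Avoid 488 nm, which promotes unbinding.

4. Stimulate a region with repeated 458 nm pulses, starting at about 3.2 mW/cm² with four scan iterations.

5. Illuminate a light-insensitive AsLOV2 control identically (C450A, L514K, G528A, L531E and N538E combined). Reduce the light if it responds.

6. Follow both colors and cell area against baseline and unlit regions. Color separation indicates release, but overlap does not rule it out. If the response is weak and the colors stay together, first try shorter pulse intervals, keeping the control unaffected.

By default, use V416L with weak 458 nm pulses, and confirm release and apply mechanical stress before calling a linkage dispensable.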